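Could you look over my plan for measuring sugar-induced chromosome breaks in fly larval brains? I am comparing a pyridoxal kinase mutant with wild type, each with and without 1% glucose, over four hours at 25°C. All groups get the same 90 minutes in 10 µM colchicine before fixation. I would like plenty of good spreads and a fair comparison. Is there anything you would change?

Your spreads come from cells that stall after losing their spindles, and in mutants given glucose, about two-fifths of dividing cells retain them despite colchicine. Your other groups arrest normally.

Dissolve tyrosine in warm saline, cool it, and add serum, for a final 1.7 mM. Use this medium throughout for every group, and expect resistance to fall by about half. Save pyridoxal phosphate for rescue controls, because it improves arrest but prevents breaks too. Tyrosine appears to leave breakage unchanged, though support is thin, so include an extra mutant glucose dish lacking it.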